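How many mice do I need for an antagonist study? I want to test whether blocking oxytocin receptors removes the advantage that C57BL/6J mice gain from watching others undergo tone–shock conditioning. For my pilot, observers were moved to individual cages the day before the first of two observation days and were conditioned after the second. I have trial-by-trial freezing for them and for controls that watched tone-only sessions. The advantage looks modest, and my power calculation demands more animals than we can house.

Fix the housing before trusting that calculation. Caging C57BL/6J observers alone from the day before observation can weaken their subsequent fear acquisition, so your pilot may understate the advantage available to block.

Repeat it with observers kept in stable groups of about four for two to four weeks, apart from demonstrators. Return them to those cagemates between sessions. Separate them only for procedures, including about 15 minutes before the five tones and five pairings. House and prime controls identically, and use each mouse's mean freezing on trials 7–10.

Your drug question is a drug-by-observation interaction. For 80% power at a two-sided 5% level, each of the four groups needs roughly n = 32 × (SD/d)², where SD is the within-group standard deviation and d is the reduction in the advantage you want to detect. Allow extra for cage clustering. Halving d quadruples n, so a weakened advantage is expensive.

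Evidence on isolation is too limited to supply a correction factor. To measure its cost, cross housing with observation in the new pilot.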